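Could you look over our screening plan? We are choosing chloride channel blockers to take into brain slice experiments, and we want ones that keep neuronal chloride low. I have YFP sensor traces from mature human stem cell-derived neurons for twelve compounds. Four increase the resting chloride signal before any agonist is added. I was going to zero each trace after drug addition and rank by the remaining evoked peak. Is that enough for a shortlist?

Zeroing could promote compounds that actually load neurons with chloride. A blocker that depolarizes cells can increase entry through pathways it spares, so don't assume those four merely acidify.

Rerun them in gluconate saline containing about 8 mM chloride, monitoring pH because the swap can alter it. Then measure each compound's effect on membrane potential in current clamp. Even 10 mV of depolarization means roughly 50% more chloride at equilibrium.

Demote compounds whose rise needs normal external chloride, especially if they depolarize. Where the rise remains, investigate pH and optical interference before ranking.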